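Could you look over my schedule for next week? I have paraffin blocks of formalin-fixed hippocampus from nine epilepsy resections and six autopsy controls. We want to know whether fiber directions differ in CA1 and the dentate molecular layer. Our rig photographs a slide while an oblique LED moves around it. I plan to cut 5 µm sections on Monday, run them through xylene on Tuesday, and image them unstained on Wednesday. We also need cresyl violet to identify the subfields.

Move the imaging ahead of the xylene. Both targets are gray matter, where scattered light imaging yields orientations in paraffin but loses them in noise after dewaxing. The alveus could still look convincing, tempting you to read an empty CA1 map as fiber loss. Cresyl violet would only partly rescue the signal.

1. Dry Monday's sections below the wax's melting point, and add no mountant.
2. Scan patients and controls alike in paraffin, on clean glass, with 45° illumination every 10–15° through a full turn. Choose a fixed exposure on waxed tissue, since stained-slide settings may saturate.
3. Divide each image by its angle's blurred, normalized diffuser image.
4. Pair each pixel's peaks lying about 180° apart and calculate (φ₁ + φ₂)/2, modulo 180°.
5. Inspect both target regions, then dewax, stain and rescan to draw the subfields.

Support for the wax advantage is still mostly qualitative, so begin with one control block and confirm that coherent CA1 orientations recur in neighboring sections. Report them as tissue orientations, because other aligned structures can look like axons.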